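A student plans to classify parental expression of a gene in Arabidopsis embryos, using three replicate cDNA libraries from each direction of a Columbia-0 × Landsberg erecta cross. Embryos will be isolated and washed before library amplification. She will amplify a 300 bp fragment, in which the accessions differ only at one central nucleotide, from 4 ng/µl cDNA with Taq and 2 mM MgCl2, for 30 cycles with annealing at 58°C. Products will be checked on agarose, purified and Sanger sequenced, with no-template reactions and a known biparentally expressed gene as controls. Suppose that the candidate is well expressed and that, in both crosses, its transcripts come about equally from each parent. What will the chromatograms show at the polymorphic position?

Let's follow the two transcripts from the embryo. They begin in equal numbers and experience the same isolation, so handling has little reason to favour either. Maternal seed coat RNA could join them, but it would have to supply about half the copies to turn 1:1 into 3:1. With washed embryos and a well-expressed gene, we have no particular reason to expect that much.

Next they are copied. Could one be lost by chance or outcompeted? An abundant transcript supplies many starting molecules, and both versions have identical primer sites and length, with their only difference about 150 bases from either end. They should amplify almost equally. In late cycles they may pair as heteroduplexes, but sequencing separates the strands and each reports its own base. Dye terminators are incorporated somewhat unevenly, which changes peak heights modestly without erasing an allele.

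We should therefore see two overlapping peaks at the polymorphic position, one Columbia and one Landsberg, of roughly comparable height and flanked by clean single peaks. The pattern should recur across replicates in both cross directions, with any small technical skew favouring the same base. She should classify the gene as biparentally expressed.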